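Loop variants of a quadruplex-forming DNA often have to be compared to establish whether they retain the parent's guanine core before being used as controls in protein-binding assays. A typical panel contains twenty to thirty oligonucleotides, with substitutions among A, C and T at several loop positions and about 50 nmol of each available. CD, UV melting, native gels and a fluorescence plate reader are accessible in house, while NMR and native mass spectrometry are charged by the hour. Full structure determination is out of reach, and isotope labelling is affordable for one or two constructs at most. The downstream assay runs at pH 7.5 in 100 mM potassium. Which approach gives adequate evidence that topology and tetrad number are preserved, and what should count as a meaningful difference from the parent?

I would screen everything by CD, UV melting and native gel, then collect unlabelled 1D imino spectra of the parent and the five or six variants you actually intend to use. The in-house methods assess topology, stability and oligomerisation, but cannot reliably count tetrads.

Anneal everything identically at pH 7.5 in 100 mM potassium, including three independent parent preparations to establish your scatter. About 4 µM in a 1 cm cell serves for both CD and melting at 295 nm, heating and cooling at 0.5 °C per minute or slower. If the parent barely melts, compare stabilities at 10 mM potassium as well. Reserve 30 nmol for NMR, which gives about 170 µM in a 3 mm tube, usually needs under half an hour on a cryoprobe, and is recoverable.

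Accept a variant with the same CD shape, similar gel mobility and the same number of tetrad iminos at roughly 10.5 to 12 ppm, four per tetrad, in a recognisable pattern. As working thresholds, I would flag CD bands moving more than 3 nm, normalised amplitudes changing more than 20%, or a second species above 10%. A new CD band or a changed imino count that overlap or exchange broadening cannot explain is grounds for rejection. Use each variant's own extinction coefficient, or concentration errors will look like structural changes.

Before rejecting on count alone, check whether the substitution could create or remove a C•C pair stacked on an outer tetrad. In some folds, protonation exchange in such pairs may hide all four of that tetrad's iminos near neutral pH. Step the folded parent and variant down to pH 4.5 without reannealing, and count by area. Matching counts support the same core at pH 7.5 only if the aromatics show no refolding along the way.

Imino shifts of 0.1 to 0.2 ppm beside a substitution are unremarkable. A melting difference above 5 °C deserves a look, but loop changes, particularly adenine in short loops, can exceed that with the core intact. What matters is that the control stays fully folded at the assay temperature.

For an ambiguous but essential variant, compare its H1 to H8 NOESY pattern with the parent's, which may need a larger synthesis, and save labelling for unresolved assignments. Native mass spectrometry is best kept for suspected dimers. I would skip dye screens, because loops alter dye binding directly.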